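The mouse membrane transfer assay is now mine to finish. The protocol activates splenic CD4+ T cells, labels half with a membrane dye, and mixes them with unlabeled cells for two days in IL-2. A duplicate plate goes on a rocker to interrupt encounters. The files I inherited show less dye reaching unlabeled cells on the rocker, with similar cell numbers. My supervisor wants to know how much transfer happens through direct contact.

A quick subtraction of rocked from static transfer would assign everything to contact, including any loss caused by the cells becoming less activated. In human CD4+ blasts, prolonged gentle movement can bring down surface CD25 and ICAM-1 even though IL-2 is provided. That evidence is narrow, and labs do not all agree. I cannot assume it holds in mice, so I will look.

I will prepare one activated suspension per mouse and dispense equal amounts into two plates of the same type. At mixing and at 48 hours, I will stain for both proteins and keep the intensity of the whole live singlet gate, since a positive fraction could conceal dimming. My baseline measure will be log2(rocked signal / static signal) for each animal and protein. I also need cluster images and viability counts.

If those ratios come out negative, I will tell my supervisor that the transfer gap blends motion, fewer encounters and altered activation. My follow-up will be anti-LFA-1 against an isotype control, with both plates kept still.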